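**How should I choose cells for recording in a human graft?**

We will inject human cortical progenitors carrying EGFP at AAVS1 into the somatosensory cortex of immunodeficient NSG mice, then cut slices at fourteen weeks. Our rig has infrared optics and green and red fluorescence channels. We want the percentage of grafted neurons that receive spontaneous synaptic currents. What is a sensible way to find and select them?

**Best answer**

Most people would first worry about rejection over fourteen weeks, but your NSG hosts largely take care of that.

I would think harder about the temptation to use a label from one stage of a cell's life to find it at another. Coverage can shift as cells change state, and those it misses take their activity out of the group's total. Soon after a mouse heart attack, for example, a reporter for activated fibroblasts misses most of them, probably because it lags behind the protein it represents.

Your label may fail by fading instead. EGFP can be silenced as human progenitors become neurons, even at AAVS1. If that loss tracks maturation, picking green cells will favour immature ones and understate synaptic input. The evidence is thin, so you need to measure the bias yourself.

Confirm that nearly all cells fluoresce before injection. At recording, take bright, dim and nonfluorescent cells within the graft, fill each with a red dye, and note its brightness and position. Afterwards, stain for human nuclear antigen and NeuN to establish which were human neurons.

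In sections from each animal, also select human neurons with the green channel hidden, then score how many are bright enough to target. Use native fluorescence calibrated against live slices, since anti-GFP reveals cells you couldn't see at the rig. Weight the input rates of visible and invisible neurons by their shares of that count to get your percentage.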